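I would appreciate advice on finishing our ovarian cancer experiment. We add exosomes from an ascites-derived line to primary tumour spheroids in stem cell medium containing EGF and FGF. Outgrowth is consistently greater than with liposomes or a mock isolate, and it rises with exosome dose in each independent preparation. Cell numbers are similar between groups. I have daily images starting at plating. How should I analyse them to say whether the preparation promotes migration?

The usual approach compares treated spheroids directly with controls, and its weakness is a possible false negative when the cells' own exosomes and growth factors already drive a full response. Your outgrowth rises with dose, so that masking has plainly not prevented detection. You can proceed without suppressing secretion with GW4869 and adding exosomes back.

Outline the spheroids with treatment labels hidden, and divide each area by its value at plating. Use one common endpoint, preferably the one you originally planned, and show the full time course alongside it. Average replicate spheroids within each experiment. At each dose, subtract the matching liposome mean, then report the average difference and its confidence interval across experiments. Fit the dose trend with experiment as a blocking factor.

Present the mock isolate and cell counts too, since they address medium carryover and growth. If the analysis bears out the pattern, conclude that the preparation promotes migration under these conditions. Claiming that the ascites line is special would require comparison with equal amounts of recipient exosomes.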